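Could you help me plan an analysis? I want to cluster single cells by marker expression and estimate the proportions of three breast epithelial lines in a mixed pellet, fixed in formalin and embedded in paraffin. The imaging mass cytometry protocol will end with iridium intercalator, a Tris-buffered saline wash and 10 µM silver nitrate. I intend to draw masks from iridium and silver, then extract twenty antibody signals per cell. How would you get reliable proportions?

Pellet sections stained in that sequence contain flakes carrying both silver and iridium. Your two segmentation inputs would share the same deposits, which could become false cells or distorted boundaries and carry through into your proportions. I would proceed as follows.

1. Remove silver nitrate from the protocol and keep the iridium step.
2. Choose well-stained cytoplasmic and membrane channels that together cover all three lines. Scale each from its 0.5th to its 99.5th percentile onto 0–1, and average them.
3. Segment with this composite and a nuclear channel. Inspect the masks for every line, since missing one line's cells would bias your answer.
4. Extract antibody intensities, cluster the cells and calculate each line's share.

Should any slides receive both stains, keep them. Their antibody patterns remain as expected, and iridium still carries nuclear information. Overlay silver and iridium to locate flakes, as agreement with histone H3 stays high even when flakes are present. Use the composite for those slides too, and leave silver out of the clustering.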